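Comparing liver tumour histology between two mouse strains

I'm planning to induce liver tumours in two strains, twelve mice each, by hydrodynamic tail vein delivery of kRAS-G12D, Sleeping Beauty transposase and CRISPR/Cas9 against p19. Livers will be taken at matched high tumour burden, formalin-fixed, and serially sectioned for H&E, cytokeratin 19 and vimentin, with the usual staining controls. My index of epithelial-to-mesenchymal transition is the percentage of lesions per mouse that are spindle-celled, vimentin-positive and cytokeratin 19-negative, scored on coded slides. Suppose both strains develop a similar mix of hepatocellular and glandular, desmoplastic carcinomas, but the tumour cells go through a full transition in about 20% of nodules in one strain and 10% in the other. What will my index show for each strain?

Your index should show about 20% in the first strain and 10% in the second, with some scatter between mice.

Fully transitioned nodules will be spindle-celled, vimentin-positive and cytokeratin 19-negative, so they will be counted. Cancer-associated fibroblasts share that profile, but to inflate your score they would have to make an entire lesion look mesenchymal. Desmoplastic stroma surrounds cytokeratin 19-positive glands, which your serial sections will reveal, so those lesions are excluded. Hepatocellular nodules may lack cytokeratin 19, but their polygonal cells exclude them too. Both strains also have a similar tumour mix, so any occasional miscall should affect them alike and leave the roughly twofold difference largely intact.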